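**Handbook: preparing cells for osmotic shock**

Three extra days in a small assay well leave an Arabidopsis seedling with a weaker, later daily rhythm, even though the recording conditions are unchanged. Whether confinement, age or something else is responsible is unknown. The general point is that preparation leaves a mark on an organism which a uniform test doesn't remove.

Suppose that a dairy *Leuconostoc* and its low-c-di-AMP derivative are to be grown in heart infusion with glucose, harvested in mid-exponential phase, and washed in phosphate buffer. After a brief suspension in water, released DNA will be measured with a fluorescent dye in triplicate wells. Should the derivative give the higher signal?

It may not. Growth in heart infusion, like the seedling's wait, precedes the measurement but could shape it, and similar signals might be mistaken for equal stability. Equalising the wait helps with seedlings, but here one broth could hide the difference even when both strains receive it.

In low-c-di-AMP *Lactococcus lactis*, lysis depends on the last medium used. Heart infusion, glucose-M17 and added salt can suppress it, while unsalted glucose-yeast extract broth (GY) makes it evident. Whether *Leuconostoc* follows suit needs checking:

1. Maintain stocks and starters in rich medium.
2. Split each starter 1:100 between the planned broth and unsalted GY, confirming growth.
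3. Add mutant cultures in GY with 0.05–0.2 M NaCl, solely as rescue controls.
4. Harvest at OD600 about 0.5 and shock together.
5. Adopt unsalted GY if it separates the strains. If neither releases DNA, examine the washes and try another medium.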